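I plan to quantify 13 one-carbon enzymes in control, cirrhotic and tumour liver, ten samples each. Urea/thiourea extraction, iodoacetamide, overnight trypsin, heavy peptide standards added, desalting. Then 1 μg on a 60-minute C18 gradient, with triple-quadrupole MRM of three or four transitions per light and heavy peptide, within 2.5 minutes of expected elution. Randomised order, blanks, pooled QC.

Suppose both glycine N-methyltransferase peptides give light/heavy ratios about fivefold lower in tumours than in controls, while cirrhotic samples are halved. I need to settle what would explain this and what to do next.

A lower light/heavy ratio means less endogenous peptide relative to its standard, provided that the peaks are correctly assigned. Unrelated peptides or noise could contribute within the retention window, but a convincing false peak would have to coelute exactly with the heavy standard and match its relative intensities across three or four transitions. It would then have to produce the same disease pattern for a second peptide. That is very unlikely, especially for an enzyme as abundant in normal liver as glycine N-methyltransferase (GNMT). Background in the weak tumour signal would also tend to understate the decrease. Ion suppression affects both isotopic forms alike and cancels.

The standards enter after digestion, so they cannot correct for extraction or cleavage differences. To explain the result, however, recovery of both peptides would have to be fivefold worse in tumours despite identical denaturation and overnight digestion. Modest differences are plausible, but a general failure that large should be evident in peptide yields and the other twelve enzymes.

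Tissue composition matters more to the interpretation. GNMT is mainly a hepatocyte protein, and scar and inflammatory cells dilute it. This could contribute appreciably to the halving in cirrhosis. Explaining a fivefold fall by dilution alone would require about 80% of the extracted tumour protein to come from stroma or other material lacking GNMT, which is unlikely in well-sampled hepatocellular carcinoma.

The best explanation is a real reduction in GNMT abundance, to about half in cirrhotic tissue and a fifth in tumours, consistent with loss of differentiated hepatocyte function. The next step is to confirm coelution, transition ratios and quantifiable tumour signals in the existing data, with ratios referred to equal protein input. Immunohistochemistry on the same specimens can then separate lower expression per cell from fewer hepatocytes, and mRNA and S-adenosylmethionine/S-adenosylhomocysteine measurements can address the cause and metabolic consequences.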